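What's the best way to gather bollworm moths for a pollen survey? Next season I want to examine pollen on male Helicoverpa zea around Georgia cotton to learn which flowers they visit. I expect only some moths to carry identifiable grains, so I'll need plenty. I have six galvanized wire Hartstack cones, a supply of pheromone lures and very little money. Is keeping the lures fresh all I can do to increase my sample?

Fresh lures take care of smell, but these males also steer by vision, and a trap's shade matters even at night. At North Carolina corn and sorghum edges, cones sleeved in white cheesecloth catch more than bare metal, by a factor of roughly 1.4, 1.8 or five. There's no confirmed explanation for that range, so don't bank on five. Whether the benefit extends to Georgia or to cotton is unproven, which makes a local check the most important part of your plan.

Start with white and yellow cheesecloth, as yellow can be at least as good. Use fabric that's been dyed, fixed and then washed without detergent. Green sometimes keeps up with white, but it doesn't reliably outdo an unsleeved cone. I wouldn't spray-paint the traps, since the odor might interfere, though that worry rests on informal experience.

Sleeve two traps in white and two in yellow, and leave two alone. Take the fabric over the large cone as well as the collecting container. Sleeving just the container makes no clear difference.

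Next, set out two blocks during a flight, each with a white, a yellow and a bare trap standing 20 m apart. Move each trap to the next station daily for six nights, so that it occupies every station in its block twice. Shuffle the lures among traps too. Otherwise you could credit the fabric for a lucky location or a potent lure.

Every morning, divide the males in each type by the total for that night. Three equally good types would average about a third apiece. Look for a color that stays above bare metal night after night, because a pooled total can be dominated by a single big flight.

If white or yellow passes that test, put it on all six for the pollen survey. If neither does, run the survey with the cones as they are.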